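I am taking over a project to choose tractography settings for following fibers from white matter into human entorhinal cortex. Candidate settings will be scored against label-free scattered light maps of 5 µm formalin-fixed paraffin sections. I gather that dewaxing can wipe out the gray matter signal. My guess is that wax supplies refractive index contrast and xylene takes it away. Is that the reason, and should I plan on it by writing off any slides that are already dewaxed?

My guess is plausible, but nobody has shown it to be right. Leftover xylene or mountant could instead be masking the signal reversibly. I therefore have no grounds for discarding slides untested.

The loss itself does deserve a place in the plan. It occurs in human hippocampus and visual cortex, where some sections, at a minimum, give gray matter orientations in wax and only white matter orientations after xylene. If entorhinal cortex does the same, my reference would turn to noise exactly where the tracts enter it, and my ranking of settings would mean little.

I will start by scanning all new sections before they meet solvent. Their brightness calls for a separate, short exposure. One lamp and camera combination takes 7 ms with wax and 125 ms without, which gives me a starting point to adjust.

Next I will find out whether the dewaxed slides are usable. I will rehydrate one spare through graded ethanol into water, then image it at the longest exposure that avoids saturation, alongside an adjacent waxed section at its own exposure if I can get one. I am looking for well-defined peak pairs in the cortex, with directions that hold from pixel to pixel and do not line up with blade marks or scratches. If I see them, I will treat the remaining slides likewise. Otherwise I will recut and scan in paraffin.

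After that, I can stain and image again. Hematoxylin and eosin or Luxol fast blue brings gray matter orientations back, though perhaps only some, so those maps can serve as a supplement.

Last comes scoring by angular difference in the section plane, with all specimens at one preparation stage. Wax maps broadly resemble stained ones, but their accuracy awaits independent confirmation, so I will describe the scores as agreement. I will keep the old slides for testing and rank the settings against sections scanned in wax.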